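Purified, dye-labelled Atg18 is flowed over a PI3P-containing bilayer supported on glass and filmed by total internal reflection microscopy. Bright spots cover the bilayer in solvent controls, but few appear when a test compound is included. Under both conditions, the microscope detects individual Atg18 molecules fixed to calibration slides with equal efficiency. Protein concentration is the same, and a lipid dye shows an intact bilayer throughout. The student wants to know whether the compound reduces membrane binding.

Begin with what makes a spot. If a site holds k molecules, each with brightness b, it is detected when kb exceeds a threshold T. The smallest visible group therefore contains about T/b molecules, and total bound protein equals the visible amount plus whatever sits in smaller groups.

In ordinary images of cells, cytoplasmic background makes T much larger than b. A great deal of protein can then hide on tiny membranes, and puncta can vanish while binding holds steady or rises. In that setting, locating an autophagy block requires membrane fractionation and a separate measurement of ATG8 lipidation.

Here, individual molecules are detected with and without the compound, so b already exceeds T. Spreading the protein out cannot hide it, because even a group of one is visible. The hidden term drops out, and the images measure binding directly. The usual analysis is appropriate:

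1. Record several fresh fields per chamber with identical illumination, exposure and incubation time, keeping bleaching low.
2. Detect spots using the same settings throughout.
3. Divide each spot's background-corrected intensity by the single-molecule intensity for that condition, so that clusters contribute all their molecules.
4. Sum these values and divide by the area to obtain the density D.
5. Subtract the apparent density B measured on matching protein-free bilayers, which accounts for fluorescent contaminants.
6. Calculate relative binding as (D − B) with compound divided by (D − B) with solvent, and repeat on independently prepared bilayers to estimate uncertainty.

A ratio reliably below one means that the compound reduces Atg18 binding to this bilayer, and no pelleting experiment is needed to say so. The conclusion applies to the reconstituted membrane and to binding that lasts long enough to register in a frame.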